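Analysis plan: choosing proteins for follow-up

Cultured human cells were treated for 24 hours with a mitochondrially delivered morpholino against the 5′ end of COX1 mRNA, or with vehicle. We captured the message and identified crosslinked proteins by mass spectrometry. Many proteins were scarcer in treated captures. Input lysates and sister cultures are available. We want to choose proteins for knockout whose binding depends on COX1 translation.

Candidates will be ranked by binding per captured message. Raw intensities could mislead us because this kind of morpholino, though non-cleaving, can swiftly remove much of the cellular COX1 mRNA. Every bound protein would then appear reduced.

We will first quantify COX1 RNA in inputs and captures. Input fold changes will be calculated as 2^(−ΔΔCt) against a nuclear reference and several untargeted mitochondrial transcripts, alongside a mitochondrial DNA check. Each protein's fold change will then be divided by the fold change in captured COX1 RNA. Only proteins with ratios reproducibly below one will advance. If little RNA remains, we will repeat the capture a few hours after treatment.

In sister cultures, labeling under emetine will verify the block. A morpholino binding about 200 nucleotides in should preserve both translation and RNA, controlling for binding alone.

Impaired translation is the suspected cause of depletion, but ribosome inhibitors give unexplained, conflicting RNA responses across labs. We will therefore measure abundance afresh for any drug or additional transcript used to validate candidates.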